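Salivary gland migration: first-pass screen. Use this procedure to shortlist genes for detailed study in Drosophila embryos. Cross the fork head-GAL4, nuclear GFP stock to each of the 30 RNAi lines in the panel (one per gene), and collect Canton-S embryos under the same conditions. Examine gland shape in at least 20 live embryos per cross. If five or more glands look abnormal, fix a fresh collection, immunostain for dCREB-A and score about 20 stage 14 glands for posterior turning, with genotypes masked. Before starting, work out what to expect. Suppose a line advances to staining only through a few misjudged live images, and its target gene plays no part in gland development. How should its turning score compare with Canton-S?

If I imagine this irrelevant line ending up with a convincing turning defect while Canton-S looks perfect, where could that have come from? My first thought is selection, since the line advanced because it looked abnormal. But those were misjudged images, and the second score comes from fresh embryos, a different stain and masked genotypes. The original errors have no way to carry over.

Next I wonder about the RNAi itself, which Canton-S cannot control for. The hairpin could silence another gene, or double-stranded RNA could stress the cells. To change the score, it would have to disrupt migration in the few hours between the onset of GAL4 expression and stage 14. Embryonic knockdown in that window is often incomplete even for the intended target, and a partial match would usually be weaker still. This line also advanced through scoring mistakes, so I have no evidence that it has any real defect. An off-target effect is possible, but unlikely here.

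Canton-S also lacks GAL4, nuclear GFP and the stocks' genetic backgrounds. These would have to disturb turning in several of about 20 glands to create a clear difference. The progeny carry just one copy of the driver and reporter, which I would expect to be tolerated. A substantial driver effect should also appear across most of the 30 crosses, making it noticeable. Crossing the driver to a neutral hairpin would check this cheaply.

I therefore expect the line to score about the same as Canton-S, with most or all stage 14 glands having turned posteriorly. One or two abnormal glands would be ordinary variation at this sample size, and the line should drop off the shortlist. The procedure is reasonable as a first pass, with independent hairpins or mutants reserved for lines whose defects persist after staining.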